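Dear colleague,

A torn muscle fibre in a zebrafish larva curls back and leaves a gap. After steroid treatment you may find almost none, although the wasting genes are active. Warm the larvae so that they swim, and the gaps appear. Resting fish probably never pull hard enough to expose the weakness.

Pigment cells teach something related. Grown alone, they miss the hormone that surrounding skin cells provide, so an extract that amplifies its signal seems useless. Even a good positive control gives no warning, because it brings its own signal. In each case, the experiment has left out what makes the property matter. Now consider your proposal.

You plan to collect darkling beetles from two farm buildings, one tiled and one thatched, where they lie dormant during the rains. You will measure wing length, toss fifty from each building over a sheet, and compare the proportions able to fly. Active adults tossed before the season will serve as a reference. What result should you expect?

You too would be judging a resting subject without the challenge it meets in life, which makes abilities look smaller than they are. Your dormant beetles are the quiet larvae. Your active adults are the positive control, probably bringing their own readiness to fly, so their success would not validate the test for dormant ones.

I would not be surprised by zero from both buildings. Dormant darkling beetles can disregard a toss while remaining able to fly, and you might report a total loss of flight that never occurred.

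Give them something to escape. They avoid wetness even in dormancy, so stand an earthen tile in a plastic tray and half cover it with water, keeping it clear of the walls. Put about 20 beetles on the wet surface, where the exit is by air. Pilot this on dormant animals, alongside a separate tossed group, and fix your observation time beyond the slowest takeoff. Then compare the buildings using single beetles, since neighbours may set one another off, and count only those that fly away as proven fliers.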